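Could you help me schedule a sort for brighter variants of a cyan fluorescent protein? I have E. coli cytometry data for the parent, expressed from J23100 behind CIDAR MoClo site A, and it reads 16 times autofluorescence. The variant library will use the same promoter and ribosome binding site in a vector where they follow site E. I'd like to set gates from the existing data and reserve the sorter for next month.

Hold the booking until you measure the parent behind E. RNA polymerase contacts the scar region, and that four-base change can weaken J23100 more than tenfold. A tenfold drop leaves 1 + (16 - 1)/10, or 2.5 times autofluorescence, invalidating your gates. Keep junction A if possible. Otherwise, insert 36 random bases between scar and promoter in your worst junction and screen about two 96-well plates for the original brightness, since designed neutral spacers are unreliable. Retest and sequence a match, verify it in the final vector, then build the library and set gates.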